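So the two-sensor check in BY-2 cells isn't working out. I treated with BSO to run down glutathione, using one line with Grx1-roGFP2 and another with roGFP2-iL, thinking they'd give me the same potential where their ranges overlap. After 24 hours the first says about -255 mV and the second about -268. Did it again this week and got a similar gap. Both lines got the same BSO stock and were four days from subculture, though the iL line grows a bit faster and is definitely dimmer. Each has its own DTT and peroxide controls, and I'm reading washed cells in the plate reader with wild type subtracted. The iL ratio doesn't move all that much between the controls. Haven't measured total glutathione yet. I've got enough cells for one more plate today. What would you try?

First check which midpoint you used for Grx1-roGFP2. The customary -280 mV belongs to free roGFP2, and fusing Grx1 can shift it to about -290. If you used -280, recalculating turns -255 into -265, nearly closing the gap. That shift is approximate, and titrating both purified forms would confirm it.

Otherwise, suspect the iL calibration. At -268 mV it's only about 10% oxidized, versus 20% at -255, so with a dim signal and small span, a modest background error could explain the gap. Grx1-roGFP2 is also near its limit.

Use today's plate for both lines and BSO-treated wild type at matched packed cell volumes, loading iL at two densities. Read, add 10 mM DTT or peroxide to replicate wells, including blanks, and follow to a plateau. Include the 488 nm intensity correction.

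If iL's potential changes with density, blame background and try confocal imaging. If the gap holds, the lines may be depleted differently, or iL may equilibrate slowly without fused Grx. Freeze weighed, washed cells today for total glutathione.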